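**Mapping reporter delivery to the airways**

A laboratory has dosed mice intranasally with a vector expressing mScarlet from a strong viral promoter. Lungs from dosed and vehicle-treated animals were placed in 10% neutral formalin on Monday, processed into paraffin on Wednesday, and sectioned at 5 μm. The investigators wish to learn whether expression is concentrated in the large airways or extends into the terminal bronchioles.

The first examination should use the reporter's own fluorescence. Although processing dims mScarlet and TagGFP2, heavily expressing cells can remain conspicuous under a widefield microscope. Immediate immunostaining turns an hour's task into two days, and its heat retrieval may abolish the surviving signal.

Set adjacent sections aside. Heat sample and control slides at roughly 60°C until the wax just melts. Immerse them for 3 minutes each in xylene, fresh xylene, 95% ethanol, 75% ethanol and distilled water. Apply aqueous antifade with DAPI, locate the airways, and promptly record the red channel at one exposure, just below saturation. Genuine signal respects cell boundaries and clearly exceeds that of control airways. Material visible in both red and green is probably autofluorescent.

Immunostain a reserved section when signal is absent or equivocal, or when dim cells matter. Dark bronchioles alone cannot establish a lack of expression.

The evidence is qualitative, laboratories disagree, and high expression does not ensure survival. Validate each combination of reporter, tissue and processing by comparing direct and immunostained neighbouring sections from a known expressing specimen.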